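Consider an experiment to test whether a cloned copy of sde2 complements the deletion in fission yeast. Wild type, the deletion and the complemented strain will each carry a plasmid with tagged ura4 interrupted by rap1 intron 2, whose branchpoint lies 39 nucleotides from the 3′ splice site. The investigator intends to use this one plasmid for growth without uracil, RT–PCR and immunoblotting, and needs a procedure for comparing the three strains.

The intron here is rap1 intron 2, which distinguishes wild type from the sde2 deletion in all three intended assays. One plasmid is therefore sufficient.

Separate constructs are needed when a reporter that discriminates well on plates gives too little product for a blot, even in wild type. This happens when the branchpoint of tho5 intron 1 is moved to about 30 nucleotides from the 3′ splice site. A distance of 39 might seem worse still, but spacing alone does not predict output, and the rap1 reporter works at that distance.

The experiment proceeds as planned. Spot fivefold dilutions of each strain on medium without uracil and on a control plate containing it, and incubate at 30°C for three days. Prepare RNA and protein from the same transformants. Amplify across the intron to compare spliced and unspliced RNA, and probe equally loaded extracts for the tag.

The deletion should show poorer growth, less spliced RNA and less protein than wild type. Conclude that the clone complements if it restores these to wild-type levels.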